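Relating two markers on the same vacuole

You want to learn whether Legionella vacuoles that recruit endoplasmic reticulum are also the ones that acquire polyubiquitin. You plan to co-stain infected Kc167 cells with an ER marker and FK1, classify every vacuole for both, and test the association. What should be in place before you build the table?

Verify the FK1 channel first, using intact wild-type and dotA infections and a no-primary control, imaged alike without saturation. Coats misread as absent would distort the association. Evidence that bright cytosol conceals them in Kc167 cells is thin, and labs' findings conflict in U937 cells, so let your controls decide.

Where FK1-dependent haze hides the wild-type signal, see whether isolating vacuoles from both infections reveals it. Build the table once wild-type vacuoles are plainly ringed and dotA vacuoles rarely are, staying with intact cells if they meet that standard.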